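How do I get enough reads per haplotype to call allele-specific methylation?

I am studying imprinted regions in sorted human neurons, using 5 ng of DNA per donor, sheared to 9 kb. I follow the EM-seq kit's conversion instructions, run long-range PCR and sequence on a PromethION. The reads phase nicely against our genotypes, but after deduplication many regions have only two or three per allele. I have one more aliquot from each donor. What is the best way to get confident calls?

Most people sequence deeper, but that mainly rereads the same molecules. You are probably losing long templates to heat during the kit's 85 °C denaturation in 20% formamide.

Remake the libraries. After protection and bead cleanup, combine all the DNA, in 6.6 µL, with 13.4 µL formamide (roughly 67%). Give it 10 minutes at 80 °C, snap-chill, and assemble the 100 µL deamination without purifying, as APOBEC copes with the carryover. Expect higher yield and probably more independent reads per allele. The latter is not firmly established, so check one donor at equal depth first.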